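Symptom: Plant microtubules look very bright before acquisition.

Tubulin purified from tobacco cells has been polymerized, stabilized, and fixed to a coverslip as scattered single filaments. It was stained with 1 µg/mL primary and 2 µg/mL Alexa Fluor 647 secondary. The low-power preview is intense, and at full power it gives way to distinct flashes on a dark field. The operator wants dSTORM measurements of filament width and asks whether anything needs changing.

Explanation: A bright preview arises because nearly all dyes fluoresce at first. Strong illumination in switching buffer then shelves most of them in a dark state, from which a few return at a time to be localized.

This process can fail in intact roots at ordinary secondary concentrations. Their walls force deeper illumination, which raises background, and their packed bundles produce overlapping flashes. Lowering the secondary to about 0.04-0.1 µg/mL can help there, although reports are mixed and anyone imaging roots should check by titration.

These filaments, however, lie separately and directly on glass. They have no wall beneath them and no stained tissue above, and their flashes are already distinct.

Action: Proceed with the existing staining.

1. Retain both antibody concentrations. Wash and postfix if this has not been done.

2. Supply fresh switching buffer and include beads to track drift.

3. Select TIRF and wait for the initial fluorescence to settle into blinking.

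4. Take 20,000-30,000 frames at around 20 Hz, tuning the laser for events two to three frames long.

5. Run single-emitter fitting and subtract the drift.

6. Obtain the precision σ from σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). Enter the point spread function's standard deviation for s, pixel size for a, photons per event for N, and background noise in photons per pixel for b.

7. Overlay about 30 isolated, point-like clusters. Their full width at half maximum should be close to 2.35σ.

8. Measure profiles across straight segments. Widths of roughly 50-60 nm are reasonable, because antibodies and localization error broaden the 25 nm microtubule.

Do not dilute the secondary merely to dim the preview. With so little background to remove, the main effect would be patchier filaments and noisier widths.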